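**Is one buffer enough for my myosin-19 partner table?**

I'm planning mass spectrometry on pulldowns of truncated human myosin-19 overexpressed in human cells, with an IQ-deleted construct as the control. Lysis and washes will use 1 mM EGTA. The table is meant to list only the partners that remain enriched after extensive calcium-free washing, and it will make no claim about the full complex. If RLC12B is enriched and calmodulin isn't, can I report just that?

**Best answer**

Yes. You have defined the table by what remains enriched after calcium-free washing, and your experiment measures exactly that.

The trouble with this kind of result comes when someone turns it into a recipe for active motor. Truncated myosin-19 shows no calmodulin enrichment in a heavily washed EGTA pulldown, but once purified it needs added calmodulin to reach full gliding speed in EGTA. For that purpose you would add a pulldown in 1 mM calcium and carry forward hits from either condition. You would then assay in EGTA with 4 µM calmodulin, leaving out extra RLC12B because it slows the motor under those conditions.

Your table makes no statement about what the motor needs. A protein enriched only in calcium would fall outside your definition, so a second buffer would not change any entry.

Here is how I would proceed:

1. Express the two constructs under matching conditions, and process them together with 1 mM EGTA throughout.

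2. Give both sets of beads the same number, volume and duration of washes. Record these details, because they are part of what the table means.

3. Check that bait recovery is comparable, and then calculate each protein's enrichment over the IQ-deleted control with your usual replicates and statistical criteria.

4. List the proteins that qualify. On the reading you describe, RLC12B goes in and calmodulin does not.

5. Name the construct, control and washing conditions in the legend. If you mention calmodulin, call it "not enriched over the control", since a protein can be detected in both samples without being enriched.

Go ahead with the single buffer and report the list as it comes out.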